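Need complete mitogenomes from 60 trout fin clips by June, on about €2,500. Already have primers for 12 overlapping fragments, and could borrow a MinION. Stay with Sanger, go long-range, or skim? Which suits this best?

Go long-range on the MinION. Sanger means 1,440 reads, or over €4,000 even at €3 each. Skimming is the least bench work, but only fits if you can get libraries and 1 to 2 Gb per fish for under about €40.

Amplify each genome as two overlapping pieces of 8 to 10 kb, trying outer pairs from your existing primers. Use LongAmp or PrimeSTAR GXL with 20 to 50 ng DNA and about 30 cycles, and make the overlaps extend well past the primer sites. Test eight clips before buying sequencing reagents, including your worst. If they are too degraded, pool your 12 shorter products per fish instead.

Combine each fish's products in equal amounts, bead-clean, and run all 60 plus a blank on one R10.4.1 flow cell with the 96-sample native barcoding kit. Allow roughly €800 for the flow cell, €800 for the kit and €700 for enzymes and beads. That is tight, so get quotes and ask whether the lender has spare barcodes.

Basecall with Dorado in super-accuracy mode, which needs a good GPU. Trim primers, map to your species' reference and polish with Medaka, aiming for at least 100-fold coverage per amplicon. Check homopolymers and any frameshifts, and confirm a couple of control regions by Sanger.

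Stop the run once coverage is sufficient and wash the flow cell, so you can reuse it for repeats before June.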